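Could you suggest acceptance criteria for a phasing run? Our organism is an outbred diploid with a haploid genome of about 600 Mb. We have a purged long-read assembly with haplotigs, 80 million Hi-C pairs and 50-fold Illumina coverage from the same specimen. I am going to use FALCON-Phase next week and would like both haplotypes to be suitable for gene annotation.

Make sequence retention your first criterion. A run can finish normally while default placement cuts off unaligned ends, sometimes amounting to tens of megabases and including heterozygous sequence. Outside a single cassava assembly, the extent of this is still an open question.

1. Measure the input's total primary and haplotig length, and run Merqury against your Illumina reads.

2. Phase with the defaults and repeat both measurements on unzip-style output, counting unplaced haplotigs apart. Avoid pseudohaplotypes here, as they double-count shared sequence.

3. Look for reduced length, lower k-mer completeness and a larger heterozygous peak of missing k-mers.

4. Where unique k-mers have been lost with the ends, revise coords2hp.py to retain complete haplotigs during placement. Run it again and confirm recovery.

5. Test recovered ends with spanning reads before treating them as variants, since retaining them does not show where or on which haplotype they belong.

Accept the default output if it sheds little or only redundant sequence. If it fails, hold annotation until the edited run restores the missing k-mers.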